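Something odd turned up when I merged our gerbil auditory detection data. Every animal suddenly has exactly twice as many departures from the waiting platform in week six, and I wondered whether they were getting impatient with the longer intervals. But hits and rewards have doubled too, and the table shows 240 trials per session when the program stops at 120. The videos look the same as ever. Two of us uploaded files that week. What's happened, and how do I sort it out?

Week six has almost certainly been included twice, once from each upload. Impatient gerbils couldn't exactly double every count or exceed the program's 120-trial limit. To confirm it, sort one session by trial number and look for two copies of each trial, then check that the original file has 120.

To put it right:

- Back up the merged table and leave the raw files untouched.
- Compare the two uploads by contents or checksum, since filenames may differ. Keep one copy of each session in the import folder, retaining any that only one of you uploaded, and rerun the merge.
- If there is only one copy of each trial file, look for repeated week six entries in the animal or session sheet. Joining to those would also double every row.
- If you must clean the table directly, remove duplicates by animal, date, session and trial number together. Check any pairs that disagree against the file on the testing computer.

Afterward, recalculate your summaries and statistics. Hit rates may look unchanged, but trial-level error estimates will have been too small. Departures should return to their usual level.

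To prevent a repeat, have the script record each row's source filename and stop whenever a trial appears twice or a session exceeds 120 trials.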